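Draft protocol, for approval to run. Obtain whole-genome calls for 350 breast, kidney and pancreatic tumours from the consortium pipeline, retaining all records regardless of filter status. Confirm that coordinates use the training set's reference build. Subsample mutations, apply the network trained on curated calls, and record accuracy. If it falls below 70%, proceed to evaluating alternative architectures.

Comments: A reference mismatch is the standard hazard, and you already check for it.

The weak point is that inputs rejected by quality control compete with good ones for limited places. If many share a single defect, they probably crowd out real evidence and tilt every sample similarly. Here failed calls enter each subsample, so a low score could send you shopping for architectures, although quite different models also degrade on such input.

One context-specific false substitution can explain about four-fifths of the loss. Its share in your pipeline is unknown, so look for it before changing models:

1. Score filtered and unfiltered calls with the same network, averaging repeated runs.
2. Compare failed, passing and training spectra across the 96 classes, seeking excesses common to all three cancers.
3. Inspect those for single-base repeats, remove each alone, and calculate the fraction of the gap closed.
4. Confirm in held-out tumours, against removing equally many other failed calls.
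5. Filter fully for real predictions.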